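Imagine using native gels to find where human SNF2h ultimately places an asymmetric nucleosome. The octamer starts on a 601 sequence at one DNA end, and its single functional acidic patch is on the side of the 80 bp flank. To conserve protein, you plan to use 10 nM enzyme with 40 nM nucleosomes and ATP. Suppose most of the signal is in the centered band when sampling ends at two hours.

A centered band can be an intermediate, and scarce enzyme makes intermediates last longer.

**1. Does the two-hour lane establish the destination?**

It does not. Excess SNF2h carries this kind of nucleosome through the center and off the far end, in either 601 orientation. With limiting Drosophila ACF, onward movement can take overnight to days to appear. A similar delay is not established for limiting SNF2h, so it is a risk to test here.

**2. Which samples would test it?**

Run one time course with SNF2h in excess over nucleosomes, and leave the 10 nM reaction overnight. Go on for several days if they disagree, the bands are still changing or you lack the protein for excess. Incubate no-ATP and wild-type controls equally long. If the former drifts, or the latter loses centering or disintegrates, stabilize the reaction before reading late lanes.

**3. How do you decide what to report?**

Keep the short assay if both reactions stay centered. Should a faster band emerge, mobility cannot identify which end it represents, so locate the octamer by H2B(S53C) cross-linking. If that movement needs ATP and occurs only on the asymmetric substrate, report the center as an intermediate.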